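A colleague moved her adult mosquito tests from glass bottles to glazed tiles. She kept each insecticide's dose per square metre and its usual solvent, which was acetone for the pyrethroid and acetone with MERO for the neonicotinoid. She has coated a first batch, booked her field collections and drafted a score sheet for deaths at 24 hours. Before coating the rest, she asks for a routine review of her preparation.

Recalibrate the neonicotinoid on susceptible mosquitoes before coating any more tiles. Matching by area roughly works for the pyrethroid, but compounds requiring MERO can lose about 10- to 200-fold in potency on tiles, which mimics resistance. Fix MERO first, starting near 2000 ppm with adjuvant-only controls, because its level can strongly change tile potency. Then run fivefold dilutions from 500 to about 0.006 mg/m², refine the curve on fresh batches, and provisionally use twice the dose that kills 99.9%. That dose is unvalidated, so retain standard bottles for reporting.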